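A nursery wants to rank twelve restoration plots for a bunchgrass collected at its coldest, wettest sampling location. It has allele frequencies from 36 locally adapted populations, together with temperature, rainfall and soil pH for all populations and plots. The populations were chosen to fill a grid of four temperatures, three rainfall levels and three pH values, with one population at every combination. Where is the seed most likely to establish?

Local selection shifts allele frequencies with the environment, while shared ancestry adds background structure. For centered frequencies Y and standardized environments X, this gives the latent factor mixed model Y = XBᵀ + UVᵀ + E, where UVᵀ represents structure and E is noise.

Moving seed across an environmental difference d, on the same scale, implies a frequency mismatch Bd. Averaging its squared entries over L SNPs gives the geometric genomic offset, dᵀBᵀBd/L.

Setting latent factors and regularization aside, each SNP's estimated effects have covariance σ²(XᵀX)⁻¹. When populations are few and variables correlated, this inverse has large entries, and noise can scramble the ranking. Fitting each variable separately and stacking the effects can then help, despite counting shared effects repeatedly.

Here, however, every combination occurs once, so the variables are uncorrelated. XᵀX is diagonal, and there is no such inflation to avoid.

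The usual joint fit is therefore appropriate. Choose K from a genetic principal component analysis, obtain B with LEA's `lfmm2(Y, X, K=K, effect.sizes=TRUE)@B`, and prefer the plots with the smallest offsets.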